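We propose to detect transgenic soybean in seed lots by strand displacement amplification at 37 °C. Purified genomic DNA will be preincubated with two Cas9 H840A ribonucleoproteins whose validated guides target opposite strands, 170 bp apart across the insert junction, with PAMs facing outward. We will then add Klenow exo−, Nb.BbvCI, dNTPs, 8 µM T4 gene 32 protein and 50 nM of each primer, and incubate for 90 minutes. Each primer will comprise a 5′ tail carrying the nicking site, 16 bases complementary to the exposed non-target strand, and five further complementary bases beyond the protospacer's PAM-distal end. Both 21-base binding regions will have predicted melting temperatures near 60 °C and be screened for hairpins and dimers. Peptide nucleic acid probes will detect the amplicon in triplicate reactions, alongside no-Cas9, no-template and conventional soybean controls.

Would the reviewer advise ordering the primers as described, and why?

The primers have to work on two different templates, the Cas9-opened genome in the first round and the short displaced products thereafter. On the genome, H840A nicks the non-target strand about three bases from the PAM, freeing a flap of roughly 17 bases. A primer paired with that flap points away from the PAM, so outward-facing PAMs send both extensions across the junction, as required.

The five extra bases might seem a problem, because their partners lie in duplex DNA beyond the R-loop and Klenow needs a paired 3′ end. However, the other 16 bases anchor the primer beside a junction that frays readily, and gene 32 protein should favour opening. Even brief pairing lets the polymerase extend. The displaced products are a different matter, because that anchor exists only if the polymerase has copied it. Can Klenow get that far? It would have to pass through the opposite protospacer, where the second Cas9 is bound. Cas9 releases DNA very slowly, and there is no heating or protease step to remove it, so the first strands may well end at its inner border.

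Such a strand would offer the returning primer just five matching bases. With nothing holding them in place, and with 8 µM gene 32 protein competing for the template, they are very unlikely to prime at 37 °C. Both primers could therefore initiate correctly and still fail to amplify exponentially, whatever the melting temperature of the full 21 bases.

I would redesign before ordering, treating the portion beyond each protospacer as a primer in its own right. Lengthen it until its melting temperature, calculated without the flap segment or tail, is comfortably above 50 °C, as for an ordinary primer. Then repeat the hairpin and dimer screen on the longer sequences.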